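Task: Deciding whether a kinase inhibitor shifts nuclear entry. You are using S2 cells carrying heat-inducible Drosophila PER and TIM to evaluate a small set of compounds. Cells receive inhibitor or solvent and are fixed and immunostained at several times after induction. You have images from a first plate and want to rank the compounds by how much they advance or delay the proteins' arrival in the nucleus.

Before ranking anything, run wild-type PER and TIM with either full-length importin α1 or empty vector. Earlier or fuller entry with importin means that import capacity is limiting. Importin α1 binds TIM, which carries PER, and some sublines seem to make too little. A simple comparison of drug and solvent could then miss an effect because transport is slow in both.

1. Immunoblot your subline for importin α1. Shortages have largely been inferred from limited evidence, so read the blot alongside your pilot.
2. If capacity is limiting or untested, transfect inducible PER, inducible TIM and a fixed amount of constitutively expressed importin α1. Avoid constructs lacking the importin-β-binding domain, which bind TIM more strongly but import poorly.
3. Keep unsupplemented wells for every treatment, because excess importin might conceal a small effect.
4. Include controls. PER with importin should remain cytoplasmic. TIM with importin should stain uniformly in up to about half of cells. Mutating TIM's nuclear localization signal should keep both proteins out despite added importin.
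5. About two days after transfection, heat-shock at 37°C for 30 minutes. Fix at zero, one, two, three, four, six and eight hours, since supplemented entry may start before two hours.
6. Score at least 100 cells per condition blind, separating nuclear from uniform staining. Compare each compound with solvent for both onset and plateau, within one subline.
7. If entry is efficient unaided, supplementation may be unnecessary. Confirm dependence by knocking down importin α1, which should leave PER and TIM cytoplasmic and CLOCK nuclear.

If importin shortens the lag, report that import capacity contributes to it. A real timing step remains possible, because phosphorylation regulates entry and even efficient cells can lag for hours. However, importin α1 does not appear to limit period in flies, so confirm any claimed clock effect in pacemaker neurons.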